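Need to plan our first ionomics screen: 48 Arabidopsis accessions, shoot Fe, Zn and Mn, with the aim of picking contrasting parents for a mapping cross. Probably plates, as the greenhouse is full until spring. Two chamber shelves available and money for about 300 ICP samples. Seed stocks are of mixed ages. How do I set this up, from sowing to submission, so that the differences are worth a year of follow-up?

I'd spend about 190 samples on screening and keep the rest for confirming extremes. Run four independent sowings with one pooled sample per accession in each, allowing another 30 samples for blanks, reference material and repeated Col-0 controls.

Test germination now and start bulking all accessions together, since seed age affects vigour. Sterilise, stratify for three days and sow on half MS with 0.5 g/L MES, pH 5.7, and 1% agar. Make the MS from individual salts, or confirm your premix's full composition, since premixes can contain citrate, which can lower seedling iron and alter zinc differences between genotypes. Use one agar lot throughout, as its metal content varies. Randomise plates, treat shelves as blocks and rotate positions twice weekly.

At 14 days, pool 15 to 20 shoots, aiming for at least 5 mg dry weight, and confirm the facility's minimum first. Harvest at a consistent time with ceramic or plastic tools, avoiding agar. Rinse briefly in 1 mM EDTA and twice in ultrapure water, dry at 65 °C for two days, weigh and submit in random order.

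Rank accessions after accounting for sowing and shelf, distrusting extremes that germinated late or grew poorly. Retest about eight from fresh seed with eight replicates each, ideally including soil if you'll map there. Whether citrate changes accession rankings is unknown, so add 50 µM to half the retest plates, at matched pH, to check. Choose parents whose difference repeats and clearly exceeds replicate scatter, with similar size and flowering time. Before crossing, check for existing recombinant inbred lines, which could save you the year.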